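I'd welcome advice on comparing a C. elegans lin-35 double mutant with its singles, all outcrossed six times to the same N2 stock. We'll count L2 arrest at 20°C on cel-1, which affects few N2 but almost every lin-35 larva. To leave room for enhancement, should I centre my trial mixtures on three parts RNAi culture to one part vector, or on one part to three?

Background mutations are the common objection, but your outcrossing makes them unlikely. The harder matter is judging how far to back off from a near-maximal effect. Its completeness tempts people to dilute heavily, yet an effect that requires a minimum amount of damage can disappear as soon as the dose dips.

Since N2 mostly escapes, lin-35 probably gets little more cel-1 knockdown than arrest requires. Around 25% RNAi, your double might escape along with the singles, and you would wrongly report no enhancement.

Centre on three parts RNAi to one. Even at 2:1, lin-35 arrest can sink to about 5%, though the evidence is too limited to skip your own titration. Prepare 100%, 85%, 75%, 67% and 50% from cultures of equal density. Use the strongest that holds lin-35 to about 5–20%, as a low baseline suits a search for increases, and put all three genotypes on plates seeded together.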